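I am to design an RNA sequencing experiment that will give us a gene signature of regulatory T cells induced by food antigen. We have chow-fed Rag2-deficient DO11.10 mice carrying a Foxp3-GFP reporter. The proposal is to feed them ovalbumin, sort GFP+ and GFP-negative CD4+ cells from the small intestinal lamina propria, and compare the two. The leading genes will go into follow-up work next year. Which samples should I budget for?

The signature depends on my sorted Tregs really being induced by ovalbumin, and GFP can't tell me that. In this line, chow alone can leave the gut with a Foxp3+ share of CD4+ T cells above wild-type levels, while the thymus has none and the spleen almost none. I could end up sequencing a mixture of old and new Tregs.

Labs don't all see the same thing, so I'll start with our untreated animals. I'll compare lamina propria and spleen for the Foxp3+ percentage among live CD4+ cells with the transgenic receptor. A clear gut excess means we have that background. Then I'll measure induction as the lamina propria percentage in fed mice minus that in mice on the same chow without ovalbumin.

Even a rise won't tell me which individual cells are new. One workable route is to transfer sorted naive GFP-negative cells into congenically marked wild-type hosts, feed ovalbumin, and recover GFP+ donor cells.

I'll budget for the colony check, the matched gut controls and a transfer, and reserve the word "converted" for those donor cells.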